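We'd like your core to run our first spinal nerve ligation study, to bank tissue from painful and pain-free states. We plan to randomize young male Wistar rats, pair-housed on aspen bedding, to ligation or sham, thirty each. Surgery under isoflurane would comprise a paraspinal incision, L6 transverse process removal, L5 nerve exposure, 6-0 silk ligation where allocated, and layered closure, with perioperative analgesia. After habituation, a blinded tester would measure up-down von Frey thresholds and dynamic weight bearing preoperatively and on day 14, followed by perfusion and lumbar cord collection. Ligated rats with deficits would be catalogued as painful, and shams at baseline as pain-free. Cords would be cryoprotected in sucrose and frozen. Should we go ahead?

The value of this bank depends on what its labels can support. Paw von Frey testing and dynamic weight bearing suit a one-sided hindlimb problem, which is what L5 ligation produces, and day 14 is a reasonable time to find it. Accidental L4 damage could alter weight bearing through weakness, but usually shows as an obvious dragging foot. Perioperative analgesia should have cleared by then, and bedding and housing are shared across groups, so I would leave those alone.

The harder question is whether the same tests can establish an absence of pain. Your shams undergo paraspinal muscle dissection and bone removal, so their main injury is in the back. A rat could have normal paw thresholds and load its hindlimbs evenly while still having deep lumbar soreness. Much of that may have resolved in two weeks, but neither measurement would reliably tell you.

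Recovery of behaviour also need not mean recovery of the cord. The injured back tissues send input to lumbar segments, where glial and neuronal changes may persist. After surgery, thresholds can even return to baseline because increased inhibition masks continuing sensitization. Shams remain the right control for the effect of ligation itself, but future users treating them as pain-free could miss pain-related changes shared by both operated groups. Nothing in the present bank would reveal that, and it could not be checked behaviourally after collection.

I would go ahead with two changes. Randomize an additional unoperated group, matched for age, anaesthesia, analgesia, testing and tissue processing, as your presumed pain-free reference. Then catalogue the shams as "sham-operated, no detectable hindlimb deficit at day 14." I am unsure how much pain or sensitization will remain in them, but confident that these two tests cannot exclude it.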